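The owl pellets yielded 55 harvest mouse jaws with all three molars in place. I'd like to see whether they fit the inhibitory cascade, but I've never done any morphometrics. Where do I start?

Start by photographing the lower molars and measuring their crown lengths and areas, which needs only a microscope camera, the free program Fiji and a spreadsheet. The cascade predicts that M3/M1 = 2 × M2/M1 − 1, which means M2 makes up a third of the total. Your 55 jaws are plenty for estimating mean ratios.

First confirm that they are all harvest mouse lower jaws, number them, and set aside any with chipped, heavily worn or badly digested crowns. Left and right jaws may come from the same animal, so use the commoner side or average known pairs.

Support each jaw in modelling clay under a dissecting microscope, with the chewing surfaces level and the row nearly filling the frame. Keep the magnification fixed and photograph a stage micrometer each session. Tilt is the easiest mistake to make, so check that both ends of the row are in focus together. Work over a tray, because M3 falls out easily.

In Fiji, calibrate with Set Scale, trace each crown with the polygon tool and press M to record its area. Take maximum length and width too, since their product is a common estimate of area and a reasonable substitute if outlines are unclear. Before doing the whole set, remount, rephotograph and remeasure ten jaws on another day, aiming for agreement within a few percent.

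Analyse length and area separately on the same jaws, as neither is established as the better measure. Widths can change differently from lengths along the row, so M3 can be larger than predicted by one measure and smaller by the other. They may agree in your mice, but state the direction for each.

For each jaw, plot M3/M1 vertically against M2/M1 and add the predicted line. Then calculate observed minus predicted M3/M1, and take the mean with its 95% confidence interval. A narrow interval around zero indicates a good fit on average, while one excluding zero shows a departure, whose size you should compare with your measurement error. Add a reduced major axis regression, expecting slope 2 and intercept −1, because jaws can lie near the line without varying along it. Ratios vary little within a species, so a weak correlation alone need not mean a poor fit. The paper to read first is Kavanagh, Evans and Jernvall (2007) in Nature.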